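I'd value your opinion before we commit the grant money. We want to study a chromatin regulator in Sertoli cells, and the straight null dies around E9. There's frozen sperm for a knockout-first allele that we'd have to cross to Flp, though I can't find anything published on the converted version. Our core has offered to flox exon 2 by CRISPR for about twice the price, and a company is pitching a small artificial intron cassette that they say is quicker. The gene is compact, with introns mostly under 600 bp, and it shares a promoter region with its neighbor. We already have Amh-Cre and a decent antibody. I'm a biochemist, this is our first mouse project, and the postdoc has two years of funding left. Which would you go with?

I'd go with the knockout-first sperm, provided its design checks out. It has already passed through the germline, which removes a major uncertainty on a two-year clock, and an unpublished conversion is quite normal. Flp removes the large cassette most likely to disturb the neighbor, leaving one FRT and two loxP sites.

Before paying, have your core review the allele map. The remaining sites should be clear of the shared promoter, its CpG island and the splice signals, ideally at least 100 bp from the exons. The deletion should cause a frameshift or remove an essential domain without taking the neighbor's regulatory sequence. Ask the repository to confirm the distal loxP, which is sometimes lost during targeting.

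If the design fails those checks, use CRISPR, though exon 2 may be too close to the promoter and flanking several later exons could be safer. The artificial intron is best if no native intron has room for loxP. However, it can reduce expression before Cre and still needs founder breeding, so I wouldn't buy it for speed.

Ask the core to do the IVF with eggs from a C57BL/6 Flp deleter, which saves a generation. Then cross to Amh-Cre, keeping fully converted pups without Flp, and breed to obtain Cre-positive fl/fl males and Cre-negative littermates. Allow 12 to 15 months for adult experimental males, and roughly three to six more with a new allele.

Intercross converted carriers without Cre in parallel, because this is your decisive test. Even with the cassette gone, intronic loxP sites occasionally impair a gene throughout the body, and the result could pass for a Sertoli-specific defect. Homozygotes should appear at the expected 25% and be fertile, with wild-type testis histology and levels of your protein and the neighbor's transcript. Check that transcript again after Cre deletion. For your own gene, use the antibody, since qPCR can look normal when protein is low. If the allele fails, switch promptly to CRISPR with the sites placed elsewhere.

While the mice breed, have the postdoc optimize your antibody on testis sections alongside SOX9. Germ cells dominate adult testis lysate, so a Western can look unchanged despite complete Sertoli deletion. Amh-Cre acts from about E14.5, so you will be testing Sertoli maturation and function after sex determination.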